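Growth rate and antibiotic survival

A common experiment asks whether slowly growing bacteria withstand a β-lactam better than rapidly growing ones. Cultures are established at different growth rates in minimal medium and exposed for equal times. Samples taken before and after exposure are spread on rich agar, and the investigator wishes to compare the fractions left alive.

Rich agar can miss most injured survivors from fast cultures while recovering those from slow ones, exaggerating protection by tens of times. Count in each culture's own drug-free liquid medium instead. Wash the cells, prepare at least three tenfold series to extinction, and incubate until no more wells grow, allowing lag plus about 28 doublings. Read a most probable number table and divide by the corresponding pretreatment count. Because this bias has been characterized in few strains, plate in parallel and trust colonies only in conditions where both counts agree.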